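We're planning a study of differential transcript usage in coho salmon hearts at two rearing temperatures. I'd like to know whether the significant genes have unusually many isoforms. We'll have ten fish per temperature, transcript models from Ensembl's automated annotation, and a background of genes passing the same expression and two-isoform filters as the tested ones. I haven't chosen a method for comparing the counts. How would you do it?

Most reviewers would object that a gene needs two isoforms to change its usage, but your background already meets that requirement. Less obvious is that your question concerns the high end of a scale that someone else's program produced. If a scale runs out before the quantity does, different large values all read alike, and the group that ought to stand out is pulled back towards the rest.

For you, that could make temperature-sensitive genes seem ordinary when they are rich in isoforms. Atlantic salmon counts run out at ten per gene in Ensembl release 112, with a technical cap the suspected explanation. Whether coho has a ceiling, and where, must be established for your release.

Start by counting distinct transcripts for all genes before any filtering. If the frequencies trail away to a few isolated large counts, you needn't exclude anything. If they break off at a low or round value, treat that value as a minimum for the genes that have it. Long reads or an independent annotation, if available, should show whether those genes exceed it.

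With a ceiling, report what fraction of each set reaches it, and omit those genes from both means, while keeping them in the usage analysis itself. Then run an expression-stratified permutation Wilcoxon test twice, first without them and then with them tied at the top. If the two runs disagree, report that your finding rests on genes whose counts are uncertain.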